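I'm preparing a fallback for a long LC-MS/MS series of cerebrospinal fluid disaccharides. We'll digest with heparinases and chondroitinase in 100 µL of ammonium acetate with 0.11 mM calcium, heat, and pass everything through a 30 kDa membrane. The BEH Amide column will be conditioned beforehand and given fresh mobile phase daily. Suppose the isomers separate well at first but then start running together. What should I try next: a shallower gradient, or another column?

Most people would blame protein fouling, but your heating and membrane should remove most of the protein. I would look at what that cleanup lets through. Inactivating an enzyme doesn't dispose of the small things added to help it work, and these arrive downstream with every sample. If one of them harms a component, replacing the component merely restarts the decline.

For you, that points to calcium. Even 0.11 mM in the buffer has been associated with rapid loss of BEH Amide separation. This is an unquantified observation from one group, so treat calcium as the likely culprit and no more. Still, a new column would probably go the same way, and a shallower gradient might only postpone the overlap that inflates your results.

The thing to try is EDTA, and I'd use it from the first injection, since it isn't known to restore a spoiled column. It looks unnecessary beside a heat stop, but it serves to preserve the separation. Add 5.3 µL of 50 mM stock to each completed digest for 2.5 mM final. Any earlier, it would deprive the enzymes of calcium. Seal, heat at 95 °C for 10 minutes, and spin at about 3,400 × g for 5 minutes. Make sure your membrane is regenerated cellulose, as polyethersulfone and polypropylene plates can give intense PEG-like peaks. Mix the filtrate with an equal volume of acetonitrile, leaving 1.25 mM EDTA at injection.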